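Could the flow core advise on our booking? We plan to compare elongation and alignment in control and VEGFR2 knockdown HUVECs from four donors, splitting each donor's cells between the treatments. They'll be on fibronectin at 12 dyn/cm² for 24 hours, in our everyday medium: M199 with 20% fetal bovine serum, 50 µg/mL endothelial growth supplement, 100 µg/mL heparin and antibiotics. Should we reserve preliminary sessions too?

Donor variation is the obvious concern, but each of your donors supplies its own control.

What made me pause was the culture medium carrying over into the assay. A protein can be needed in one background and dispensable in another, so an inherited choice may leave you replicating an experiment with no effect to find. That happens to VEGFR2 in EBM-2 with 2% serum: for unknown reasons, knockdown cells align and elongate normally, although shear phosphorylates the receptor in that medium.

Your base, however, is M199, where the knockdown suppresses both responses, with or without growth supplements. Your recipe and shear are the very conditions in which it shows, so you need no sessions for trying out media. Book the four paired runs. Seed 100,000 cells/cm², grow for 48 hours, and give fresh everyday medium four hours before flow.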